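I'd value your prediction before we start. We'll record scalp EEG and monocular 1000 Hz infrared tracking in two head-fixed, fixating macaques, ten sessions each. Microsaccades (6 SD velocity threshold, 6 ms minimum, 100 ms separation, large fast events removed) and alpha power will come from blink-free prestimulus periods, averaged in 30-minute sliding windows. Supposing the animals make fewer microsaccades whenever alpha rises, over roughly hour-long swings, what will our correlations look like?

I first wonder what else the tracker will count as a microsaccade. Monocular recording gives no check from the other eye, but head fixation, blink exclusion and a 6 SD threshold sustained for 6 ms should reject most noise. A steady background of false events would mainly add scatter. To reverse the relationship, false events would have to increase with alpha by more than real ones decrease. Drooping eyelids could degrade tracking, but that much contamination seems unlikely during accepted fixation, and a noise-scaled threshold would rise to compensate, losing some small events instead.

Then I consider the averaging. A 30-minute window retains roughly two-thirds of the amplitude of an hour-long cycle and treats both signals alike, so it preserves their opposition while suppressing trial noise. Overlapping windows do leave few independent observations per session, which will make individual estimates variable.

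I expect predominantly negative correlations between alpha power and microsaccade rate, with a negative average in both monkeys. Moderate values, very roughly −0.3 to −0.6, are plausible, although the size depends on how tightly the two are coupled. A few sessions may be near zero or positive, so I would test the twenty session-level correlations.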